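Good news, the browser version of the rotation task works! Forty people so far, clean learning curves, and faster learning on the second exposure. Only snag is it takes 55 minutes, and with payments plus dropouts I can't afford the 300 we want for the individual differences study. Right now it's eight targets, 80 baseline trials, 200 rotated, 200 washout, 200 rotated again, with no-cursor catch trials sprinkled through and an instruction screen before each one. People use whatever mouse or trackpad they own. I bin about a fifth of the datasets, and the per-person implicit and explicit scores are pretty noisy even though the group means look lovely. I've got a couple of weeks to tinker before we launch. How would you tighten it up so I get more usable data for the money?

I'd drop the washout and second exposure, unless savings is one of the traits you want to study. That removes 400 of your 680 trials. Savings is also a noisy difference score, and the second exposure isn't a clean repeat, because re-aiming tends to speed up while washout feedback can suppress implicit adaptation. If you need it, run it in a subset, with aim reports on every reach in both exposures. Catch trials can pick up the quickly recalled aim and make it look like implicit savings.

Try four targets, 40 baseline trials with the cursor, 24 without, and 160 rotated trials. Replace the scattered catch trials with four blocks of eight no-cursor reaches spread over the second half of learning, telling people to drop any strategy and go straight to the target. This cuts the instruction screens and the switching errors, which add noise and let some aiming leak into the implicit score. Keep the pause before each block short and fixed, since adaptation fades while people read. Subtract each person's baseline bias at each target. The session should take about 20 minutes. Avoid going down to one target, since implicit adaptation peaks near where people aim, which makes the score especially dependent on their strategy.

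If you calculate explicit as total minus implicit, any error in one score appears in the other and creates a spurious negative correlation. Measure it separately by having people mark their aim on the eight trials before each probe block, bearing in mind that asking can encourage aiming.

To lose fewer datasets, tally why you binned them and screen for those problems in the first two minutes. Use a short practice, a comprehension check on the probe instruction, and a frame rate check. Request pointer lock with raw input where supported, and record the device. Require a mouse if trackpads dominate your exclusions, but don't exclude people simply for learning little.

This week, use your existing forty to see how split-half reliability grows with the number of probe trials. Then pilot the short version on about 30 new people, aiming for a corrected reliability of 0.8. If it falls short, add probes before adding participants, since 200 well-measured people can beat 300 noisy ones.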